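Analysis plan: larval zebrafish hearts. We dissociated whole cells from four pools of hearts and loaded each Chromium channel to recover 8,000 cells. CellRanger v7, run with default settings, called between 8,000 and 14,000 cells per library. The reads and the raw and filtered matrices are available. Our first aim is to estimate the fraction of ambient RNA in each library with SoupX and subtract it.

Cell calls will be settled first, because empty droplets accepted as cells can inflate SoupX's estimate severalfold. Libraries with surplus calls and a separate low peak in their log-UMI histogram will be rerun with `--force-cells=9600`, 20% above target. If that peak vanishes, we will raise the cap to avoid losing good cells. We will then remove barcodes below each library's own trough, unless they have distinctive markers, recluster, and run SoupX with the complete raw matrix. Since evidence for this approach is limited, we will check that nearby caps give similar estimates.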